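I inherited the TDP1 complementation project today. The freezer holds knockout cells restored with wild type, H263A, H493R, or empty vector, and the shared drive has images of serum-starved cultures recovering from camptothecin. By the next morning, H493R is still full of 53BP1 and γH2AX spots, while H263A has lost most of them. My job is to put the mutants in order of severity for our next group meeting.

I am tempted to call H263A mild, but all I know is that its foci clear. Both proteins report the same signaling pathway, so they could vanish together in this mutant with the breaks still open. That could invert my order, which makes the healthier-looking line the one I most need to test.

I will run neutral comets on all four lines, sampling untreated cells, washout, and 24 hours of serum-free recovery, with matched vehicles. I will start at 25 µM camptothecin for one hour and adjust until tails are distinct but unsaturated. Parallel coverslips must get the same dose, or I cannot interpret a mismatch.

My ranking will come from treated minus vehicle mean tail moment at 24 hours, across at least three independent runs. If tails persist without foci, I will fuse recovered cells with mitotic cells and count chromosome fragments above untreated levels.

I should also blot for expression, since unequal amounts could distort the comparison. Even with a mismatch, faulty signaling would remain a hypothesis. For now, my slide will say "foci clearance."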